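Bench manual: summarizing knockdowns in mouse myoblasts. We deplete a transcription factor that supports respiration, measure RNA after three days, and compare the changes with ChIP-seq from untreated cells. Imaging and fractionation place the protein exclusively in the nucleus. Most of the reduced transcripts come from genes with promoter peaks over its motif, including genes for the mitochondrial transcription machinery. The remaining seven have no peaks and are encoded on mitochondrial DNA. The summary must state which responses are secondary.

1. Ask whether the factor could occupy each peakless gene. ChIP can overlook real binding, so a responsive nuclear gene with a proximal motif would remain a candidate until tested without crosslinking or antibodies.

2. Note the compartment. These seven genes are inside mitochondria, while the protein stays in the nucleus, so their missing peaks are expected.

3. Report all seven as indirect, as usual. Footprinting is unnecessary for DNA the factor never meets.

4. Report the others as likely direct, because peak, motif and response coincide.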